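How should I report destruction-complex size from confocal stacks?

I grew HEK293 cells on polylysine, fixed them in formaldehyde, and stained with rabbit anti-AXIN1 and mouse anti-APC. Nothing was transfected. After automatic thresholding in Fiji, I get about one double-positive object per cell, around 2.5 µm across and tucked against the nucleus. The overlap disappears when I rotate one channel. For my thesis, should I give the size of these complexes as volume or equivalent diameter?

A large AXIN1/APC body in HEK293 cells can be an aggregate organized by E1B-55k, an adenoviral protein the line always expresses. It recruits endogenous DVL2 and tankyrase too. One perinuclear object of 1–4 µm fits that description, and your rotation test cannot exclude it because the overlap is real. Still, position proves nothing and other labs' observations are mixed, so identify your objects before choosing a size metric.

Most importantly, restain with E1B-55k included, using a direct conjugate if hosts clash. Set its threshold on cells without the protein, build a 3D mask, and fill the holes so that the shell includes its core. Pad the mask according to your resolution and registration error. List anything overlapping it as E1B-associated.

Now threshold again with those objects excluded, since their brightness may have hidden smaller foci. For 100 or more cells per condition, give aggregates, other foci and diffuse signal separately. Either size metric works for resolved objects, but call the foci candidate complexes.

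Then see whether two independent E1B-55k siRNAs disperse the bodies relative to a control, with a blot at about 72 hours. Base any claim about normal cells on a line with intact WNT signaling and no E1B-55k.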